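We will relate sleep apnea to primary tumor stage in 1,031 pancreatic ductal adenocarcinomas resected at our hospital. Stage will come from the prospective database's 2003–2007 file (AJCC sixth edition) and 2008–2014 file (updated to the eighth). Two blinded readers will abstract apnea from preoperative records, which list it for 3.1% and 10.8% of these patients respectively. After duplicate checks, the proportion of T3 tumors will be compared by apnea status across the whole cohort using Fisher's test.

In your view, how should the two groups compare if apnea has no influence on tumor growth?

At first sight, if apnea has no influence on growth, the groups should have similar proportions of T3 tumors.

However, recorded apnea is about three and a half times as common in the later period. That matters only if T3 frequency also differs between periods. Gradual changes in detection or surgery might shift it modestly, but here the definition itself changes. In the sixth edition, T3 means extension beyond the pancreas, which describes most resected ductal adenocarcinomas. In the eighth, it means a tumor larger than 4 cm, which describes a minority.

As a rough illustration, suppose the files are equal in size and T3 accounts for 85% of the earlier tumors and 20% of the later ones. About 78% of apnea patients would be staged under the eighth edition, against 48% of the others. T3 would then appear in roughly 35% of the apnea group and 54% of the rest. With around 70 apnea patients, Fisher's test would probably call that significant. Blinding and duplicate checks cannot prevent it, because each entry is correct under its own edition.

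The apnea group should therefore show substantially fewer T3 tumors even with no biological effect. Restage the earlier cases under the eighth edition using recorded tumor size, or compare size directly, and adjust for year of surgery. If sizes are unavailable, compare within each period. The pooled comparison should not be run as planned.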